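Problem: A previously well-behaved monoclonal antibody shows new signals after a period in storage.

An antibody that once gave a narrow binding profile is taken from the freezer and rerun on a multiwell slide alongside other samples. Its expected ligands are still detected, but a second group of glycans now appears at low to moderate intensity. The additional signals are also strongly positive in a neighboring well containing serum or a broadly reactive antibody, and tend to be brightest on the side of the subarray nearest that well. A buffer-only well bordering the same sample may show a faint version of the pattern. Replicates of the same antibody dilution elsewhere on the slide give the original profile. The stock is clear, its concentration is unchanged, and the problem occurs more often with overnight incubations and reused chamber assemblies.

The likeliest cause is leakage from the neighboring well. The gradient toward that well and the normal replicates show that the stored antibody is fine.

- A worn or poorly seated gasket is the usual route, especially overnight. Fit a new one to a clean, dry slide, replace slack clips, and tighten evenly.
- Liquid may cross over the top during shaking or washing, which is likelier if a new gasket doesn't help. Reduce the volume and shaking speed, and use a fresh adhesive seal. Aspirate each well with a separate tip, and wash three times before removing the chamber.

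To distinguish these, assemble the suspect chamber on a plain slide and fill alternate wells with dye in the assay buffer, including its detergent, and the rest with buffer alone. Leave it still overnight, then shake and wash as usual. Dye that crosses at rest indicates a bad seal, while transfer afterward implicates handling.

Exclude the affected well and check the others bordering the strong sample. Use the clean replicates rather than subtracting the leaked pattern. On the repeat, separate strong samples with buffer wells, place duplicates apart, and incubate for one to two hours if sensitivity allows. If leakage persists, give sera their own slide. Marking each chamber and recording which slide it held makes a faulty one easy to trace.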